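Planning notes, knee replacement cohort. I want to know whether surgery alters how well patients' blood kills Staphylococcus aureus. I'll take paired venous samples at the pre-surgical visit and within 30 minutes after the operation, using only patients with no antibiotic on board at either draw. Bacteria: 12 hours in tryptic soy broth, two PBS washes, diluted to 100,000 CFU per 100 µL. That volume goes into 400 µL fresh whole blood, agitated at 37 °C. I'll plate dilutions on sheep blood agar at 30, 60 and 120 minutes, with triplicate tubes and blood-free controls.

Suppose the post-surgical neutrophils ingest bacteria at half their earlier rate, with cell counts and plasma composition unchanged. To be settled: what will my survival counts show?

Each tube contains 100,000 bacteria and roughly one to two million neutrophils, so the phagocytes are far from saturated. S. aureus resists direct complement lysis, and its killing in blood depends mainly on ingestion. Slower uptake should therefore reach the colony counts unless another step hides it.

The blood itself is only diluted to 80%, which raises the possibility of a prozone effect. That would require enough blocking antibody or other inhibitor to suppress killing almost entirely in both samples. Such effects mainly concern particular high-titre sera, whereas nearly undiluted blood ordinarily supplies effective opsonins. Washing removes most secreted bacterial inhibitors and broth, and plasma composition is unchanged between draws, so masking is unlikely.

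The collection tube also matters. An anticoagulant is needed, and EDTA or citrate would bind the cations used by complement and phagocytosis. Hirudin or low-dose heparin at both draws avoids this, so it is a routine choice to specify.

Finally, agitation and plating determine what counts as one survivor. Fibrinogen can clump staphylococci, and an intact neutrophil holding several live bacteria gives only one colony. Both effects can exaggerate killing, but the low bacterial density limits them, and plasma-driven clumping should be similar within each pair. Ingested bacteria that are still alive can also form colonies, so counts lag behind uptake. This softens the difference without reversing it. Lysing the blood cells and vortexing before dilution makes recovery more consistent.

The post-surgical samples should show higher survival, although not necessarily twice as high. As a rough illustration, if uptake limits killing and growth is slight, halving its rate turns the surviving fraction into its square root, so 25% becomes 50% and 10% becomes about 32%. The gap should be most readable at 30 and 60 minutes. By 120 minutes it may narrow if uptake is nearly complete in both samples, leaving mainly intracellular survivors.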